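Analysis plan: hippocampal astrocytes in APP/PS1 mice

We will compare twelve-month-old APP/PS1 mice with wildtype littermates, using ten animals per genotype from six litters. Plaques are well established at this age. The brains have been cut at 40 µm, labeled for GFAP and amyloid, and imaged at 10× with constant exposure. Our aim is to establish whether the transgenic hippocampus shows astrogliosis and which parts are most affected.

**Outcomes.** We will report total and clustered GFAP coverage together for every region. A single hippocampal percentage is insufficient because GFAP can accumulate around plaques while declining between them. That percentage may fall below wildtype despite clear focal gliosis, and it can conceal opposite changes in neighboring layers.

**Sampling.** An analyst blinded to genotype will trace the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare on eight matched sections per mouse.

**Pilot.** We will choose one intensity threshold and test a starting size cutoff of 1400 µm². The cutoff must preserve visible clusters and exclude most solitary astrocytes. Some wildtype signal is acceptable because normal cells touch, but large surviving networks will prompt us to revise both settings. They will be locked before groups are compared.

**Measurement.**

1. We will threshold the calibrated 8-bit images and record the positive area per region.
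2. We will filter the resulting masks in ImageJ with Analyze Particles, using the locked cutoff to Infinity, circularity 0–1 and Show set to Masks. Neither watershed nor hole filling will be applied.
3. We will record the retained area inside the original tracings.
4. We will pool sections within each mouse and region. Total coverage (%) will be 100 × Σ positive area / Σ region area, and clustered coverage (%) will be 100 × Σ retained area / Σ region area.

**Statistics.** Each outcome will be modeled with genotype as a fixed effect and litter as a random effect, with Holm correction across outcomes and regions.

**Interpretation.** Increased clustered coverage will support focal astrogliosis even if total coverage is unchanged or reduced. We will call clusters plaque-associated only where the amyloid channel confirms it.

**Verification.** Published findings are mixed, with total coverage usually increasing, so all tests will be two-sided. We will inspect masks over the original images and repeat the analysis at slightly higher and lower thresholds and cutoffs.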